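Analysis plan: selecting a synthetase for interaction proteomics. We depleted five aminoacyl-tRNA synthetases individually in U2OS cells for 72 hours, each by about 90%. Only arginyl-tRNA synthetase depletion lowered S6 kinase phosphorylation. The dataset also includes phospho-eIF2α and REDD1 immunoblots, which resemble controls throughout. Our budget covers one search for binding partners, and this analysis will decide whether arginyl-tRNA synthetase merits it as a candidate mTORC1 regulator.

Selection will wait for protein synthesis measurements in all five knockdowns. After days of depletion, synthesis can be down by roughly 70% with both markers looking normal, and equally deep knockdowns can differ greatly. Our candidate might simply be the only one that limits translation. Evidence for this marker failure is narrow, so we will assume no particular deficit.

At 72 hours, we will label cells with [³⁵S]methionine/cysteine for two hours in complete medium and count acid-precipitable label per cell. Background wells will receive 100 µM cycloheximide 30 minutes beforehand. Relative synthesis is (knockdown − background)/(non-targeting − background).

If synthesis falls, we will bracket the deficit with cycloheximide doses maintained for 72 hours, renewing drug and medium daily, and confirm with lactimidomycin. We will report total S6 kinase and its phosphorylated fraction.

Should the inhibitors reproduce the phenotype, we will defer proteomics, since reduced translation could explain it. If they do not, or synthesis is intact, we will proceed, keeping selective loss of a regulator as an alternative explanation.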